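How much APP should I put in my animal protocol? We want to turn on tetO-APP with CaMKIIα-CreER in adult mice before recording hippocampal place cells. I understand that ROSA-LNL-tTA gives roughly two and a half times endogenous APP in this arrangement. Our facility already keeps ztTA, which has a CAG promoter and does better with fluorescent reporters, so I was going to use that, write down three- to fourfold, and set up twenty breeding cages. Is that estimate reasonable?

No. For ztTA, write down about onefold, meaning no added APP, until you show otherwise. It can fail outright with neuronal CreER and tetO-APP, and a stronger promoter cannot rescue a broken step. Import ROSA-LNL-tTA and expect two- to threefold.

Hold off on those cages. Blot about four induced triple transgenics with human-specific 6E10, alongside nontransgenic and known positive lysates, and expand only if the transgene appears. The evidence on ztTA is limited and could reflect a colony defect, so that blot is also how to check your facility's stock.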